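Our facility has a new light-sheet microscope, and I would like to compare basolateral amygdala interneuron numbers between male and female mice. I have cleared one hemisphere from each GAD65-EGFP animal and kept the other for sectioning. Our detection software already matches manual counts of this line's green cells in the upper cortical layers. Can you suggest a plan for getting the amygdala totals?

Most people would run the detector and call its totals interneurons. However, even perfect detection would include principal neurons, which apparently account for around a third of this line's labelled cells in the basolateral amygdala. Cortical validation cannot reveal that.

Section the retained hemispheres and classify green cells individually with CaMKII and inhibitory markers, preferably backed by Slc17a7 and Gad1 hybridization. Measure the excitatory fraction in each sex, since one third is too uncertain to use as a correction factor. Compare confirmed interneurons, list unresolved cells separately, and describe the light-sheet totals as EGFP-positive cells.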